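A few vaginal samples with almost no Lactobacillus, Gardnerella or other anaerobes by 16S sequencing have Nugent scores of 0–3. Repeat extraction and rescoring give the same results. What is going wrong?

Probably nothing. Check whether Enterococcus or Staphylococcus dominates the reads, because these communities most often score 0–3, at least in nonpregnant women of reproductive age. Nugent scoring ignores cocci and cannot identify species. However, a smear with none of the scored morphotypes gets 4, so 0–3 means something was counted as lactobacilli. What gets counted in these communities is uncertain, but just one to four Lactobacillus-like rods per field can give a 2, however small their share of the reads.

If other taxa dominate or doubt remains, consider these causes:

1. Other organisms resemble lactobacilli. Corynebacterium, Bifidobacterium or elongated streptococci and enterococci can be miscounted. Have a second reader record each subscore, cocci and leukocytes, blind to the sequencing.
2. Biomass is low, letting contaminants dominate. Compare total 16S qPCR with your blanks, and recollect if they are similar.
3. The swab and slide differ through mislabelling or overgrowth in transit, both of which survive re-extraction. Check the records, and freeze or stabilise new swabs immediately.
4. The assay misses lactobacilli. Add bead beating if you omit it, and inspect unclassified and filtered reads. Recent SILVA releases also split Lactobacillus into several genera.

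Start with that slide review, adding total and Lactobacillus qPCR if needed. Abundant cocci matching the reads support both results, while abundant convincing rods point to the last two causes.

If it remains unresolved, collect a fresh swab for smear, culture and sequencing. Meanwhile, keep the samples, labelled by dominant taxon, since a low score alone does not establish Lactobacillus dominance.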